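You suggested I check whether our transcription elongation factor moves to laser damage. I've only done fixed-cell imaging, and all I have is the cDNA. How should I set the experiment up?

I'd tag it with GFP, transfect it into U2OS cells and draw damage stripes with a confocal's 405 nm laser. Ask your facility for a system with a FRAP module and heated stage, and for help with the first session.

1. Make both N- and C-terminal EGFP fusions, since either tag could interfere. Get PARP1-GFP as a positive control and nuclear GFP as a negative.

2. Plate on 35 mm glass-bottom dishes (#1.5). Transfect 0.5 to 1 µg of plasmid and image 24 hours later at about 70% confluence.

3. Sensitize with Hoechst 33342 at 1 to 10 µg/mL for 10 to 15 minutes. Rinse into phenol red-free medium and image at 37°C with CO2 or HEPES. Warm the stage an hour ahead to limit focus drift.

4. Set the dose using PARP1-GFP and a 63x oil objective. Try a thin line at 10, 25, 50 and 100% power, adding iterations if needed. Start your factor at the lowest reliable dose, keeping zoom and scan speed fixed.

5. Choose dim to moderately bright cells with normal localization and record their brightness. A large excess can hide recruitment, but at low levels there may be little protein free to move. Take five baseline frames, fire while avoiding nucleoli, then image every 2 seconds for 2 minutes and every 30 seconds out to 15 minutes.

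6. Collect 15 to 20 cells on each of three days. Subtract background, divide stripe intensity by whole-nucleus intensity and normalize to baseline.

7. Fix one dish after 10 minutes and stain for gamma-H2AX to confirm damage.

Watch for a dark stripe too, since some transcription factors leave damaged chromatin. Bleaching looks similar, so compare with a stripe bleached at 488 nm. If you see recruitment, try 1 µM olaparib for an hour beforehand to test PARP dependence. If you see none, an hour of 50 µM DRB may free protein busy in transcription, though it won't help if your factor needs elongation to bind. A stripe seen only with DRB or higher expression doesn't show that the endogenous protein normally gathers.

If Hoechst disturbs your factor, sensitize with 10 µM BrdU for 24 hours instead. If you can buy a good antibody, fixing at 2, 10 and 30 minutes avoids cloning and tests the endogenous protein, though it can miss brief recruitment.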